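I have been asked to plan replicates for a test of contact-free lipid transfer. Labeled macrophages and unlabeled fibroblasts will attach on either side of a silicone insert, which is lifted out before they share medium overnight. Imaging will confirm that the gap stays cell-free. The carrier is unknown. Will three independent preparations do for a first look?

Replication cannot rescue a signal that is blocked every time. Nematode larvae, for instance, stay unstained if their cuticle keeps antibodies out. Likewise, 0.4 µm inserts can miss lipid transfer, possibly by retaining large vesicles or droplets, which is why they need unfiltered conditioned medium alongside.

That failure requires a membrane between the cells during transfer. My insert will be gone, leaving continuous liquid with no pores to sort carriers. I need no extra arm for size exclusion. I will use three independent preparations, include the usual final-wash control for dye carryover, and treat each preparation as one replicate.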